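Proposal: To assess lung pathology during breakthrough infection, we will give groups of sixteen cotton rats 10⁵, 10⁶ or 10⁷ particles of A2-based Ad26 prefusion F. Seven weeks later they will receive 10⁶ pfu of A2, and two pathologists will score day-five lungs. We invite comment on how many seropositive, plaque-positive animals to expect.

Review: This aim needs an overlap between responding and remaining susceptible. When immunity is effectively either absent or sufficient, varying its induction just moves subjects between those two states, and a stiffer challenge creates little overlap.

Here the infected rats will be nearly all seronegative. Expect perhaps none or one of the forty-eight to qualify, too few to support any claim of safety during breakthrough.

The tenfold higher A2 inoculum does almost nothing to infect seropositive lungs, and tends to raise alveolitis even in controls. I recommend RSV B Wash 18537 at the standard 10⁵ pfu, together with doses concentrated at 2×10⁵ to 6×10⁵ particles, a window that your tenfold series skips. Keep one protective-dose group, pilot the lot for about three quarters seroconversion, and calculate enrolment from the fraction showing both antibodies and lung plaques.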